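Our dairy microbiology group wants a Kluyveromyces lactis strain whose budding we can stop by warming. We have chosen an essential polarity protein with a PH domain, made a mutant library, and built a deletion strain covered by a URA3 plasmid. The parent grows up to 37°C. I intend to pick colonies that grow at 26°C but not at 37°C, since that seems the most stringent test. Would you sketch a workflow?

The hottest plate is not necessarily the most stringent. In Saccharomyces, some boi1 mutants fail at 35°C but grow at 37°C, perhaps because heat raises PI(4,5)P2 and helps their impaired PH domain. That is documented for only one gene and background, so let a few extra plates tell you whether your yeast does likewise.

Introduce the library on a centromeric vector that works in K. lactis, since plasmids gave boi1 alleles when integration did not. Shuffle out the cover on 5-FOA at 26°C. Copy the colonies to 26°C, 33°C, 35°C and 37°C, checking each shelf with a thermometer, and read them after two days.

Save every clone that is healthy at 26°C and fails on any warm plate, whatever it does on hotter ones. Compare serial dilutions with the parent at all four temperatures, and set each clone's arrest temperature from that profile. Then verify wild-type rescue, sequence, and remake the mutation in the same vector. If you later integrate or tag it, measure the profile again.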